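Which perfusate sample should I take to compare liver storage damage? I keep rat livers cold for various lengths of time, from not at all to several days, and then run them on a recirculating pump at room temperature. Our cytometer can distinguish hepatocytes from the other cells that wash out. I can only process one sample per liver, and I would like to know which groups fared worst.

Most people would take the first effluent, but it can make severely injured livers look healthier than moderately injured ones, because the worst organs release their intact hepatocytes later. Set aside the first 100 ml and recirculate about 400 ml for three hours under consistent pressure limits. Sample that perfusate, well mixed, before flushing again. Compare groups by hepatocytes as a percentage of whole nucleated cells, with higher meaning worse. Validation is still limited, so confirm that your ranking agrees with aspartate aminotransferase release.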